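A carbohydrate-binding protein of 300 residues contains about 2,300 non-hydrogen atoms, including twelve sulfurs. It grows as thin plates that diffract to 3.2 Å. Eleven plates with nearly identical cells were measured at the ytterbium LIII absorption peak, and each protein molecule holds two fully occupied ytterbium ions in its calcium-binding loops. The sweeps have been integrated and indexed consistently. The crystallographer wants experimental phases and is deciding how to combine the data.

The choice follows from the size of the signal relative to the scaling error. Contributions from randomly placed atoms add in quadrature, so the anomalous contribution grows as √Nₐ × f″ and the protein amplitude as √Nₚ × 6.7. Here Nₐ counts anomalous scatterers, Nₚ counts non-hydrogen atoms, and 6.7 is the effective electron count per atom. Averaging over phase angles gives:

rms ΔF / rms F ≈ √(2Nₐ/Nₚ) × f″/6.7.

Twelve sulfurs measured near 1.8 Å, where f″ is about 0.7, would give about 1%. Multiplicity reduces random noise, but systematic scaling errors of that size can survive averaging. That is why weak multi-crystal sulfur data should be merged with local scaling and anomalous weighting in phenix.scale_and_merge.

These crystals contain two ytterbium ions with f″ of at least 10. The formula gives about 6% or more, well above ordinary scaling residuals, so conventional merging is adequate.

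Merge in AIMLESS with Friedel mates separate, choose the cutoff in SHELXC, search for two sites per molecule in SHELXD, and confirm the solution by density modification.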